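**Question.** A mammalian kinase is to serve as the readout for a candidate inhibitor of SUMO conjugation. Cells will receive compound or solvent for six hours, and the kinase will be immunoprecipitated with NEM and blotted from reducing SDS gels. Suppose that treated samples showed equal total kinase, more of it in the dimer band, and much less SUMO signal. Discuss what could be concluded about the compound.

**Model answer.** An amount is being inferred from one kind of binding site, in samples that differ in their state of assembly. Association can bury such sites, so the more assembled sample tends to be underestimated. In sensor-chip assays, for example, a real binding partner can seem inactive as a dimer yet bind once split, probably because the relevant surface lies between its subunits.

Here the treated sample is the more assembled one. A compound that merely favoured dimers could lower the signal and be mistaken for a conjugation inhibitor. The result cannot distinguish these explanations.

An SDS-resistant kinase dimer can withhold SUMO from antibodies even after blotting, while the total-kinase antibody still binds. Both samples should therefore be converted to monomers by prolonged incubation in reducing 2× SDS loading buffer. A pilot series of 5–60 minutes at 95°C should seek the mildest treatment that removes nearly all dimer with a corresponding gain in monomer. The released monomers are then probed beside the original preparations. Recovery of SUMO signal in the treated sample would indicate masking, whereas a deficit that persisted after dissociation would support a real loss of modification.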